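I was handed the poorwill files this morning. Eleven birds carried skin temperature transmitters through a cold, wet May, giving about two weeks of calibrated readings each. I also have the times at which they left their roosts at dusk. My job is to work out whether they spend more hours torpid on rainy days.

Normally I would measure torpor against the pre-departure reading or the mode, but prolonged cold skin could lower both and hide bouts. Instead I'll pool each bird's readings and set its cutoff at the 80th percentile minus 3°C. I must plot that percentile to confirm it falls among truly warm readings, which requires over roughly a fifth of the record to be warm. Where it doesn't, my durations are only lower bounds. These settings are unvalidated and borrowed from bats, so I'll vary both and see whether my answer holds.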